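A fluorescent geminin reporter is used to tell when a cell starts copying its DNA. In cycling breast epithelial cells, its rise marks that moment well. Just after starvation, however, detectable copying begins later, possibly because of replication stress, so the usual reading labels cells as replicating too early.

The general difficulty is that a marker tied to an event in one population need not keep that tie in another.

Exercise.

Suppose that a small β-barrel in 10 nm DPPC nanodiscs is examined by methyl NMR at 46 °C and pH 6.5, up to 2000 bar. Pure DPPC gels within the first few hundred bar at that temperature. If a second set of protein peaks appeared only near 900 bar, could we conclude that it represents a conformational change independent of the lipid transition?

Solution. An event is being placed by a proxy calibrated elsewhere, which forces the new sample onto the old one's timetable. Pressure is the reporter here, pure DPPC is the cycling population, and loaded discs are the starved cells. If their gelation comes late, it could coincide with the new peaks, and a response to lipid would be credited to the protein alone.

In DMPC discs of this size, one small barrel delays gelation by 600–650 bar, like a 10 °C fall in melting point, probably because nearby lipid stays disordered to fit its surface. A similar delay in DPPC is plausible but needs measuring. Follow acyl-chain proton intensity in empty and loaded discs at 100 bar intervals, allowing 15 minutes each. Repeat a few degrees warmer. If gelation drives the new peaks, their appearance and the loaded discs' inflection should move upward together.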